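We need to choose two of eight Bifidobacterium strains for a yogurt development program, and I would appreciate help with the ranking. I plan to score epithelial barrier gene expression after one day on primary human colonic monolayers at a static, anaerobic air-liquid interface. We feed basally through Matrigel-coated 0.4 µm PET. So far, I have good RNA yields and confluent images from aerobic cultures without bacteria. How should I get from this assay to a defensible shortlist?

A quick ranking could reflect which wells happened to retain cells. Despite healthy aerobic images, your support can shed most of its epithelium during anaerobic coculture.

Before screening, anchor collagen I to 8 µm PET pretreated with plasma, aminosilane, and glutaraldehyde. Dry it to a film about 5 µm thick, rinse, and overlay with 1% Matrigel. Keep the film, because cells will not close over large pores alone. Supporting evidence is sparse, so verify full-membrane coverage after bacterial exposure, alongside your current inserts. Then rank strains on intact sheets against bacteria-free composite controls.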